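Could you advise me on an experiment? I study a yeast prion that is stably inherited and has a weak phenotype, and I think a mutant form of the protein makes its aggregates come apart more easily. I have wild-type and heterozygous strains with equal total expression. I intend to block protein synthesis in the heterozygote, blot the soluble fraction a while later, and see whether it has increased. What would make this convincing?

Change your criterion for success, because a real effect may produce no increase. Existing aggregates go on taking up monomer after synthesis ends. In a slowly fragmented variant, this drains the soluble pool, and extra release may merely keep it level.

Run a wild-type pilot to find when the drain is measurable, starting at about 100 minutes. Then grow at least five log-phase cultures of each strain. Sample each, split it between cycloheximide and cycloheximide plus 3 mM guanidine hydrochloride, and sample again. Measure the protein that enters a gel after incubation in 2% SDS at 53°C, with boiled aliquots for totals. Calculate R = soluble after / soluble before.

You need statistical support for two differences. The heterozygote's R must exceed the wild-type R in cycloheximide alone, and guanidine, which inhibits Hsp104, must bring back the heterozygote's decline. Wild type with guanidine shows the inhibitor's general effect. Neither test requires R to exceed 1.

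This is indirect evidence of release. Support so far comes from one Sup35 mutant and modeling, so rely on your own controls.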